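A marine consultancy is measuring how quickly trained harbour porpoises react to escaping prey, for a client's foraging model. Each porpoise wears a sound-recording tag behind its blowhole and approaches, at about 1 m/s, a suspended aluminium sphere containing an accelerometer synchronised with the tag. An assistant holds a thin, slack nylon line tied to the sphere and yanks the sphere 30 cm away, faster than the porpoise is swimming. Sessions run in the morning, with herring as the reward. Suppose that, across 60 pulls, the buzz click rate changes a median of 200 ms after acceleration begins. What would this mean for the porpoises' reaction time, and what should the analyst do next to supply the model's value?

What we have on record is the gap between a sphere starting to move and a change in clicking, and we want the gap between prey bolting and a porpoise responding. What if the sphere's first movement took it nowhere? That is quite plausible with a slack line, which has to straighten and pull the knot round before it can tow. A sensor inside would register the tug and the rotation at once. The porpoise, though, would still be hearing a round object in almost the same place, attached to a line too thin to reflect much. We would be timing its reaction from before the prey had audibly bolted.

This reasoning says our figure is too long, and goes no further. The rough size, about 100 ms, comes from sparse experimental data on slack-line targets, so we should not simply subtract it. The tag's echoes let us see the gap directly. Because the sphere is pulled faster than the porpoise swims, its range reaches a minimum and then grows, giving a time to compare with acceleration onset.

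The porpoises may well react in about half of the measured 200 ms. The analyst should plot echo range for each pull, time the click-rate change from that minimum, and supply the median from pulls with a clear turn.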